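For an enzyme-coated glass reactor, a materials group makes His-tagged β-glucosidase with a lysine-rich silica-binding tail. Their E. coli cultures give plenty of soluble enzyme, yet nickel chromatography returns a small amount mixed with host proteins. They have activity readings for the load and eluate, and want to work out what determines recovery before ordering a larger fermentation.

Start from the balance: target loaded = target in flow-through + wash + eluate + target left on the resin.

Growing more cells raises the input without fixing the fraction captured. Cationic fusions can be soluble yet bind poorly, perhaps through tag masking, aggregation or sticking to host proteins. Contaminants still bind, so purity falls along with recovery.

If a blot finds the enzyme in the flow-through and wash, the remedy must therefore act before loading. Add one volume of 2% sarkosyl, a mild anionic detergent, to nine volumes of unclarified lysate, giving 0.2%. Mix gently for 15–18 hours at room temperature. Then centrifuge, filter, load and wash. Elute with a gradient to 500 mM imidazole containing 0.2% sarkosyl, and dialyze into detergent-free buffer.

Since eluates contain contaminants, target yield = total eluted protein × fractional purity. The mechanism is unproven and the evidence covers few proteins, so compare treated and untreated halves of one lysate for yield, clipping and activity per mole.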